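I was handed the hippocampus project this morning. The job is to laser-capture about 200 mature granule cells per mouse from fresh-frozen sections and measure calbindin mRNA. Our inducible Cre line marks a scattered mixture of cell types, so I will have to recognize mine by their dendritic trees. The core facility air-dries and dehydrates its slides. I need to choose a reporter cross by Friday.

The natural first move is to cross in cytosolic GFP and check a perfused brain. That would look lovely and mislead me, because in unfixed sections GFP seems to drain from freeze-damaged cells within minutes. Farnesylation won't rescue it, and glowing nuclei won't show me trees.

Could careful handling be enough? If I only wanted cell bodies, I would try our tdTomato mice, embedding fresh and keeping sections frozen right up to quick dehydration. For dendrites, that is untested.

So I want YFP joined directly to a multipass membrane protein, which keeps the outline through drying and solvents. A Cre-dependent ChR2-YFP line will do, though I must consider the channel's effect on expression. I'll tune induction toward 10% labeling.

My rehearsal will use unfixed 12 µm sections, five minutes of drying, 30 seconds each of 75%, 95% and 100% ethanol, and a minute of xylene. I'll pick at 40×, capture before bleaching and lyse within the hour. After amplification, I'll look for roughly tenfold more reporter mRNA than in dark neighbors.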